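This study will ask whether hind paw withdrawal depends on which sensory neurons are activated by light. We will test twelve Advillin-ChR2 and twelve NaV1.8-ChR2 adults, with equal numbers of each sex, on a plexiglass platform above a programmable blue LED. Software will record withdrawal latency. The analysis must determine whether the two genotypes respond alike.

These lines differ only modestly under brief pulses, but under slow ramps NaV1.8-ChR2 mice withdraw early and consistently, whereas Advillin-ChR2 mice withdraw much later on some trials. The spread is mostly within animals and is not visible in an average. Each mouse will therefore receive both 100 ms pulses and seven 15 s ramps, terminated at withdrawal. We will plot cumulative latencies by waveform and calculate each animal's median and coefficient of variation (standard deviation divided by mean). Genotypes will be compared on both measures under each waveform, with the mouse as the unit.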